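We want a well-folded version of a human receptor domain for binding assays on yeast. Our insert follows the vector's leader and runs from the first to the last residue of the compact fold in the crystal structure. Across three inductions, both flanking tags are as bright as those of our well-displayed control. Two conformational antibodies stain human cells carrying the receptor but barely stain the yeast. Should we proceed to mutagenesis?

Tag signals count fusions that reach the surface, while conformational antibodies count only the folded ones. When an insert retains a native signal peptide or a hydrophobic membrane-proximal stretch outside the fold, both tags can drop and antibody binding can nearly vanish, so trimmed versions must be compared first. Your insert contains only the fold, however, and its bright tags agree with normal export. Low binding per displayed molecule therefore points to folding. Proceed with mutagenesis at about three nucleotide changes per gene, and sort for conformational binding relative to display.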